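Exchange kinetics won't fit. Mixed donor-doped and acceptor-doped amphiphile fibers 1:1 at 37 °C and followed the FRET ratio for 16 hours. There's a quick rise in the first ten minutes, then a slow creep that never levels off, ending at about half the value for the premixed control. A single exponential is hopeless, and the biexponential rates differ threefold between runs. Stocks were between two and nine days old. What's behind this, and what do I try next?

My best bet is that your fibers have a range of exchange rates, and that stock aging shifts that range between runs. Ends and defects can exchange quickly while ordered stretches barely move. Without a plateau, biexponential rates are also poorly constrained, so some of that threefold spread is probably the fit itself.

Prepare all stocks from monomer on one schedule, anneal identically, and equilibrate at 37 °C before mixing. Run two-day and nine-day stocks side by side in triplicate. If replicates agree but ages differ, you have your cause. Follow them for 72 hours in sealed cuvettes, normalize between the unmixed and age-matched premixed values, and report the fast amplitude and time to 25% or 50%. A stretched exponential is a reasonable empirical summary.

The early jump could instead be temperature equilibration, loosely bound dye or fibers sticking together. Prewarming fixes the first and repurifying the second. For sticking, try lower salt or concentration and check whether the jump shrinks. Run donor-only, acceptor-only and premixed samples throughout, since bleaching or settling can mimic the creep.

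If it still stalls, take two-color images at ten minutes and overnight. Uniform mixing suggests exchange along the length, patches suggest frozen domains or end joining, and adjacent single-color fibers indicate bundling. Incomplete exchange may simply be your result.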